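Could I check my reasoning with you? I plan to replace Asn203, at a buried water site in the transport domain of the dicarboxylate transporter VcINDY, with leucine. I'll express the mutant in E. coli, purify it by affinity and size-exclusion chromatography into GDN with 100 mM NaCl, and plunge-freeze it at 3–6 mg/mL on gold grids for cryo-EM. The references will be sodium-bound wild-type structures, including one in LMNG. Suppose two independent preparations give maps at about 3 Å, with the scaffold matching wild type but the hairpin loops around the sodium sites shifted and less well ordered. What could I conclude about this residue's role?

My first thought is that shifted, poorly ordered hairpin loops are also what I'd expect from VcINDY with incompletely filled sodium sites, so I want to know whether anything besides the mutation could empty them. NaCl is a ligand here as well as a background salt. Half-activation of transport takes some tens of millimolar sodium, so 100 mM should favour the bound state, though without a large margin. Wild type would have to be substantially unoccupied to mimic your result, which seems unlikely. Still, a reference prepared with more sodium or with substrate could exaggerate the difference, so I'd check those conditions.

Next I wonder about GDN, which replaces lipids and could favour a different position of the transport domain than LMNG does. But both are mild and nonionic, neither sequesters sodium, and I'd expect a detergent effect mainly at the membrane-facing surface or as movement of the whole domain. Size exclusion removes the affinity eluent, the gold has no obvious route to a buried site, and air–water interface damage is unlikely to single out these loops in a 3 Å map. A reproducible local change against an unchanged scaffold points more naturally to the substitution.

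Then there is leucine itself. It removes asparagine's hydrogen bonds, probably displaces the water and adds hydrophobic bulk. Any of these could move the loops, and these maps won't separate them, particularly as missing water or sodium density means little at 3 Å.

I'd conclude that N203L perturbs the sodium-binding region while preserving the overall fold, which supports a role for Asn203 and its polar surroundings in organising those loops. Weaker sodium binding is a plausible consequence, but I wouldn't claim direct sodium coordination or an essential water. Wild type in the same GDN buffer would firm up the comparison, and sodium-dependence measurements on N203L and N203A would help distinguish lost contacts from crowding.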